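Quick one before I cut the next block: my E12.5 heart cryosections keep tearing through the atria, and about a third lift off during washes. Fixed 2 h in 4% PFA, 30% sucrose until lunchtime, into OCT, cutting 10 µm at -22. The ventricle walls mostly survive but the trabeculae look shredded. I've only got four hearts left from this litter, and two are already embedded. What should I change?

My best bet is incomplete cryoprotection, with poor OCT infiltration leaving the atria and trabeculae unsupported.

1. Leave the two unembedded hearts in 15% sucrose until they sink, then 30% overnight at 4°C. If they're already in 30%, just leave them overnight. Your fixation is fine.
2. Give them an hour in 1:1 OCT and 30% sucrose, then 30 minutes in pure OCT so it fills the chambers. Remove bubbles and freeze in isopentane on dry ice.
3. For the existing blocks, equilibrate for 30 minutes at -18 to -20°C and cut at 12 to 14 µm, slowly, with a fresh blade. Try one block first.
4. Collect on fresh Superfrost Plus slides and dry for an hour at room temperature, plus 30 minutes after any freezer storage. Insufficient drying is the likeliest cause of lifting. Wash slides flat, pipetting gently beside the tissue.

Check a section before washing. If tears run through the surrounding OCT too, suspect the blade or anti-roll plate. If only the tissue shatters, or the chambers are empty, it's the preparation. If it's intact until staining, it's adhesion.

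If the first block still shreds, thaw it in 30% sucrose, leave it overnight in a fresh change and re-embed as above. Refreezing costs some morphology, so save the unembedded pair for your most important stains.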